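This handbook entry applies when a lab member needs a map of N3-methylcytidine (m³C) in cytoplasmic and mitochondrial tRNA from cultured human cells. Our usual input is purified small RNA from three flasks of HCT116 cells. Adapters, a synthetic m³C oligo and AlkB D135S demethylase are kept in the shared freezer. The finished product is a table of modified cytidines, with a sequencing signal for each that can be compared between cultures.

1. Mix the oligo into the RNA, then ligate the 3′ adapter. Early addition exposes the control to the same handling as the sample.

2. Incubate roughly two-thirds with AlkB D135S at 25 °C for two hours, and split the remainder into untreated replicates. Demethylation shows which mismatches depend on a methyl group.

3. **Select ProtoScript II.** This is the key choice. Although it belongs to the M-MuLV family, it traverses m³C with abundant misincorporation. Expect less termination than from HIV-1 RT and marginally more mutation than from HIV-1 RT or RT-1306. Do not substitute those for their low fidelity or m¹A performance, since neither reliably predicts behavior at m³C.

4. Use the supplied buffer, 1 mM dNTPs and 10 mM DTT at 42 °C for one hour, followed by 35 °C for 16 hours. The long incubation is a precaution for tRNA whose value remains untested.

5. Ligate the second adapter onto the cDNA, because stalled products must remain countable.

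6. Tally oligo reads that stop before the site, stop just after copying it, or pass through. Divide mutated read-through reads by all three classes combined, so that stalling is penalized. Judge any replacement enzyme this way, since our preference rests on limited evidence and could change with sequence context or magnesium optimization.

7. Compute non-C calls / coverage at every cytidine, expecting mostly C-to-T changes. Compute AlkB sensitivity as 1 − (treated rate / untreated rate). The oligo may retain signal because deprotection can create m³U.

8. Initially accept sites with at least 20 reads, 20% mutation and 50% sensitivity. Noise varies, so refine these limits using unmodified cytidines and replicates.

9. Inspect position 32 in serine and threonine tRNAs, which serve as positive controls. Confirm novel sites independently, and calibrate before quoting stoichiometry. Do not assume this works for mRNA, where m³C is about a thousandfold rarer.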